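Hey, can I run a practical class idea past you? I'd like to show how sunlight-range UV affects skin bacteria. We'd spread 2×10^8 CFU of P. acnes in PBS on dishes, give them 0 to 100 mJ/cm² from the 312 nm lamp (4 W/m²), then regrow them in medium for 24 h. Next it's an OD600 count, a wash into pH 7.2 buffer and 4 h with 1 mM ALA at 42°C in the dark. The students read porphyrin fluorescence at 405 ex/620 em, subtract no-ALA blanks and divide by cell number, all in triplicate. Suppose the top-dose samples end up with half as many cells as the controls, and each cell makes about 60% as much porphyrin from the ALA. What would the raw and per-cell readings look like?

Your top dose is 1,000 J/m², which takes 250 seconds at 4 W/m². That could convert some existing porphyrin into products emitting away from 620 nm. To distort the result, though, those products would have to make up much of the final signal. The porphyrin you measure is made in the dark at least 24 hours later, and the no-ALA blanks subtract what remains of the old pool, so this should be negligible.

Could ALA run out and make the samples converge? Eight molecules make one porphyrin, so 1 mM could supply 125 µM, against a rough expected yield of a few micromolar or less. That leaves a large excess.

The cells also scatter light, which could dim the denser controls more. At an OD of a few tenths this should be modest beside a threefold difference, and you can simply dilute turbid samples before reading.

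So the blank-subtracted raw fluorescence at the top dose should be about 0.5 × 0.6, or 30% of control, and the per-cell reading about 60%. Before blank subtraction, the ratio will probably be somewhat above 30%. Students will see how an apparent 70% drop combines fewer cells with 40% less production per cell.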